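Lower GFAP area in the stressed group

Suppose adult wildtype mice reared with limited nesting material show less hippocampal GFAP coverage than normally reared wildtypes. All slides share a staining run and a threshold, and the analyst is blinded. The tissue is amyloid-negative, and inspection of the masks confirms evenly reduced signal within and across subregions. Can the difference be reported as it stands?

Most people would first compare whole-hippocampus percentages between groups, and that works here. The comparison becomes risky in mice carrying many plaques, where a reduced total can hide growth in large GFAP-positive clusters. Not every lab finds this, so plaque-bearing tissue needs its own check.

These animals have no plaques, and their reduction is confirmed to be even. The total therefore represents the tissue fairly, and early-life stress can lower wildtype coverage. Average the sections within each animal, run the planned comparison, and report lower GFAP coverage in the stressed group.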